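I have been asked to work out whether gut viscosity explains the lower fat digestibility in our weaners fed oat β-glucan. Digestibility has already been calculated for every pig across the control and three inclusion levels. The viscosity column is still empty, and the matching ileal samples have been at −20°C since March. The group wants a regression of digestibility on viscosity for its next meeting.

My regression depends on what survived storage. Thawed digesta can read as thin as the control even when rich in β-glucan, probably because the polymer aggregates on freezing. If I just thaw, spin and read, I could find no relationship and wrongly dismiss viscosity.

I will mix each thawed sample, spin it at 12,000 × g for 10 minutes and divide the supernatant. One half gets 10 minutes at 80°C in a sealed tube, followed by mixing and cooling. The other stays unheated. I will read both at one temperature and shear rate and report both. Control pigs get identical handling, since heat alone can roughly double their values. Each diet effect is then its heated value minus the heated control.

I will regress digestibility on log heated viscosity, labeling that axis as recoverable thickening capacity. Whether it matches viscosity inside the pig is untested, so the slope needs cautious interpretation. At our next collection I can read a few samples fresh, freeze them, and divide the later readings by the fresh ones to estimate recovery.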